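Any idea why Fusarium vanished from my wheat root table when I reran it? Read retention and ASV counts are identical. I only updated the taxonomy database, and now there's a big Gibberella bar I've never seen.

Your Fusarium is almost certainly still there, relabelled as Gibberella. That name was given to the sexual stage of many Fusarium species, so Gibberella zeae is Fusarium graminearum, and Gibberella avenacea is Fusarium avenaceum. Fusarium is the accepted name now that each fungus gets only one, but databases and their releases differ in which they use. With identical read retention and ASV counts, nothing suggests that you've lost data.

You can confirm this and tidy it up in a few minutes:

1. Join the old and new taxonomy tables by ASV sequence or hash, since numbered IDs can change between runs. Filter for everything previously called Fusarium and look at the new labels.
2. Compare the totals per sample. The old Fusarium count should match the new Gibberella count, or nearly so.
3. Track down any remainder. The Fusarium solani group may appear as Neocosmospora, while other ASVs may stop at Nectriaceae, because references carrying competing names can split the classifier's confidence. BLAST any abundant ones against type material at NCBI.
4. Recode Gibberella as Fusarium in a new column, keeping the original assignment, then redo the genus totals and plots. Do this in your script so that it survives the next rerun. Check species names individually in Index Fungorum or MycoBank, because the epithet often changes too.

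If many ASVs now stop at family, harmonise the names in the reference file and classify again, retraining the classifier if yours needs it. Going back to the previous release is also reasonable if you need to match an earlier analysis. Either way, use one release for all the samples you compare, and report its version and the renaming in your methods.

If you're after particular wheat pathogens and these are ITS data, treat the species labels cautiously. ITS can't separate many close Fusarium relatives, so use TEF1 sequencing or species-specific qPCR for those.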